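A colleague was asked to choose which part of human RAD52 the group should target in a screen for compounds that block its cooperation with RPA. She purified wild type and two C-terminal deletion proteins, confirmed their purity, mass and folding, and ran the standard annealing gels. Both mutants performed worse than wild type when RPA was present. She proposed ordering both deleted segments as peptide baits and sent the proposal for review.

Reading lost activity as a lost contact is customary, but these deletions can also shift RAD52 from open to closed rings. Closed rings pass the same SDS-PAGE, mass and circular dichroism checks, yet can lack RPA stimulation and bind ssDNA around ten times less tightly. This varies among labs, with some stocks entirely closed, so she should check hers before ordering baits. She should resolve each by high-resolution cation exchange, verify the earlier, open peak by electron microscopy, and repeat the annealing at equal open-ring concentrations. Segments whose defects persist merit direct RPA-binding tests.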